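When does a convenient label count too much?

In sequencing bacteria from mammalian samples, reads that don't align to the host are often labelled bacterial. Host repeats land in that pile too, inflating bacterial depth and sometimes assembling into plasmids that don't exist.

In mouse thymus, a transgene's qPCR signal is taken to mark cells making its antigen. It may mark too many, possibly because the assay also detects RNA from the opposite strand, which doesn't encode the antigen.

Both categories can be wider than their names.

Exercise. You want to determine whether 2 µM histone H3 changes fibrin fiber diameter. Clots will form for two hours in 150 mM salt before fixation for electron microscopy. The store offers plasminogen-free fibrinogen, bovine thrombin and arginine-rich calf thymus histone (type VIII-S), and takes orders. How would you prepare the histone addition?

Solution. "Arginine-rich" is also a category, and equating a category with one member overstates that member. The powder matches the unaligned reads or pooled RNA, and its other histones match the host repeats or possible opposite-strand transcripts. Weighing it as H3 would deliver too little H3, along with proteins that may alter fibers themselves and can't be filtered out during analysis.

LC-MS/MS indicates that type VIII-S is predominantly H4 and H2 variants, with minor H3. Order recombinant H3 and add 2 × 15.3 = 30.6 mg/L. If you also test the fraction, report it in mg/L as mixed core histones. It can either thicken or thin fibers, so verify each lot by LC-MS/MS plus a gel or immunoblot.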